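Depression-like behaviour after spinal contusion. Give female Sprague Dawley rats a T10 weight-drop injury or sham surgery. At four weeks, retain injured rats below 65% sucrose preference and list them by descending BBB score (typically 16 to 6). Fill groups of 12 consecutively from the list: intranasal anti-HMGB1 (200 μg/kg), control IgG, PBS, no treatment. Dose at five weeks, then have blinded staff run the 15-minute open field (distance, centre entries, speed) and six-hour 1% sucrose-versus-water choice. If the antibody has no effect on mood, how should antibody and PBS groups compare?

An antibody with no effect on mood should leave the groups alike only if they start alike, and these do not. Filling consecutively from the ranked list gives the antibody the 12 best walkers, while PBS gets ranks 25 to 36. With scores spread evenly from 16 to 6, that means BBB averages of roughly 15 and 10, the difference between consistent coordinated stepping and occasional weight-supported steps. Recovery has largely plateaued by four weeks, so the gap will persist at testing, and blinding cannot remove it.

Distance, speed and centre entries all depend directly on walking. Sucrose preference is a ratio and needs little movement, so it is less vulnerable, although injury severity could still influence it. Rats should instead be randomised within consecutive blocks of four on the list, with baseline preference checked for balance.

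As designed, the antibody group should travel farther, move faster and probably enter the centre more often than the PBS group, with sucrose preference similar or perhaps somewhat higher. The allocation alone will mimic an antidepressant effect in the open field.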